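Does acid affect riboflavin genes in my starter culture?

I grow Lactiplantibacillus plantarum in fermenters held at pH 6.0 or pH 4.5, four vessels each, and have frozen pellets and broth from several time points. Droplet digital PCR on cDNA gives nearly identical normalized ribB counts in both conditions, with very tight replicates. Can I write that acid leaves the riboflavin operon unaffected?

Best answer: So far, your result concerns ribB alone. Internal promoters, early termination or uneven RNA decay can let its neighbors rise or fall while it holds steady. Precise droplet counts cannot tell you whether it speaks for them. How often one gene misleads is poorly known, so check with your frozen material.

Put an assay inside every rib gene and run all the time points. Divide each concentration by the geometric mean of your reference genes and take log2. Acid minus control is then the log2 fold change. Plot it for each gene with confidence intervals, beside riboflavin per cell and growth rate, which may lag. Don't average the genes, because opposite responses cancel.

Fit the log values against gene, pH, time and their interactions, with random effects for vessel and RNA sample. Interactions containing both gene and pH indicate disagreement, which you should confirm with a second amplicon.

Write "unaffected" only if every gene's interval excludes a change large enough to matter. If they differ, report each and say which follow riboflavin.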